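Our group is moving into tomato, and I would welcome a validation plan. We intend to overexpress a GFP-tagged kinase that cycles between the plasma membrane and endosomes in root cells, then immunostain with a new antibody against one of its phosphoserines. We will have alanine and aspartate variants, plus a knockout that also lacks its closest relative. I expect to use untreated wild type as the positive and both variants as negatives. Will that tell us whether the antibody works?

Those controls could make you reject a good antibody. In Arabidopsis roots overexpressing YFP–D6PK, the phospho-S310/S311 antibody misses wild type at the plasma membrane, stains the aspartate mimic there, and stains internalized wild type after brefeldin A (BFA). Your kinase and antibody may differ, so use that case as a starting point.

First check by GFP imaging that BFA moves your kinase inside the cell, beginning with 10 µM for 30 minutes. If it does, stain treated and mock-treated wild type and compare their antibody–GFP correlations. Treat the knockout identically, making sure that no remaining relative shares the epitope.

Also blot wild-type, phosphatase-treated, alanine and aspartate proteins side by side. If the antibody ignores aspartate, that variant remains a valid negative. If it binds, staining of that variant shows detection only. Should your site prove stably phosphorylated, untreated wild type is a sensible positive after all.

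Accept the antibody if binding requires phosphate and treated wild type gains internal staining that tracks GFP while the knockout gains none, even if untreated membranes stay dark.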